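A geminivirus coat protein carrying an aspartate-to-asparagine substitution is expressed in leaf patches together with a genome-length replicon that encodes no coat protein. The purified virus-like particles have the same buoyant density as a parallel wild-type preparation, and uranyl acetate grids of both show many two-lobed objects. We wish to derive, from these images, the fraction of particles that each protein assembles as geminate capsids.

Count a pair as geminate only when a straight junction spans its full width. Genome-length DNA can occupy fused capsids (G) or doubles (D), which are two rounded shells, probably tethered by DNA. Both have nearly the same protein-to-DNA ratio, so they band together. With I singles, counting all pairs gives (G + D)/(G + D + I), which exceeds the true fraction by D/(G + D + I). Doubles need no geminate interface, so that count can look normal even when G is zero. Hence score junctions blind and compare G/(G + D + I) with wild type.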